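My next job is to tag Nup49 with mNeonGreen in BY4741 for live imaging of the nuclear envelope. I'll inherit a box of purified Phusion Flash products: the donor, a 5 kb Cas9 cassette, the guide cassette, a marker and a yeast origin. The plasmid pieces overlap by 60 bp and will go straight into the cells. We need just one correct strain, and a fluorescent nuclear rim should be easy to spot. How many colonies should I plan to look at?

Growth on the selective plate only tells me that a cell has the marker and origin. In this strain, plasmids lacking a piece explain more untagged colonies than polymerase errors do, and Cas9 amplified with Phusion Flash goes into the plasmid poorly. Picking two colonies on the strength of a high-fidelity enzyme would be a gamble.

If the proportion tagged mattered, I'd dilute each piece and re-amplify it with 20-base primers sitting at its very ends, since the tailed ones work regardless of overlaps. With a finished plasmid amplifying and a clean blank, any failure would send me to remake the plasmid pieces with PrimeSTAR GXL. That enzyme is less faithful but gives around 1.5 times the integration.

Here I need one easily recognized clone, and even a fragment that fails can deliver it. At roughly 40% edited, a dozen colonies should include four or five candidates.

I'll use the box, with 50 fmol per plasmid piece and 500–1000 ng of donor. Then I'll image twelve colonies and confirm one with a bright rim by junction PCR and sequencing.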